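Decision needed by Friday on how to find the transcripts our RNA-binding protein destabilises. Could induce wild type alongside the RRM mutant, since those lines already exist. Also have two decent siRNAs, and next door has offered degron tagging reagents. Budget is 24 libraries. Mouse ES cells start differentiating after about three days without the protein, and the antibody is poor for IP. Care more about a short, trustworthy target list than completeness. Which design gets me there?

Take the degron. Removing the protein within an hour or two lets you catch direct targets rising well before differentiation, and it needs no IP. The siRNAs take two to three days, which runs into your differentiation window. Overexpressed wild type can hit transcripts it normally ignores, and the RRM mutant may sequester decay partners, making it an unreliable baseline.

Allow six to eight weeks to make two homozygous clones with FKBP12(F36V) and an HA tag, or AID2 if that is what next door has running. Before sequencing, check that the tag leaves protein level, growth and pluripotency markers normal, and that 100 to 500 nM dTAG clears the protein within about two hours. If the tag causes trouble, try the other terminus.

I would sequence vehicle and 2, 6 and 12 hours of degrader, in both clones on two separate days, making 16 libraries. Stagger the additions so everything is harvested together. Use six more for parental cells with and without 12 hours of degrader in triplicate, and keep two for failures.

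Choose rRNA-depleted total RNA at around 40 to 50 million reads, so you can compare exons with introns. A stabilised transcript gains exonic reads without a matching intronic rise, whereas transcriptional induction raises both. Shortlist genes that show this pattern by six hours in both clones and don't respond in parental cells. SLAM-seq measures turnover more directly and is worth choosing if someone nearby already runs it.

Confirm your best ten or so by measuring half-lives with a 4sU chase or a short actinomycin D time course and qPCR. The HA tag also lets you test binding by RIP or CLIP, bypassing your antibody.

If tagging fails or you can't wait two months, use both siRNAs and a non-targeting control at 24 and 40 hours, with four replicates. That also makes 24 libraries. Keep only shared hits, then check by qPCR that they fall in your wild-type line relative to uninduced cells.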